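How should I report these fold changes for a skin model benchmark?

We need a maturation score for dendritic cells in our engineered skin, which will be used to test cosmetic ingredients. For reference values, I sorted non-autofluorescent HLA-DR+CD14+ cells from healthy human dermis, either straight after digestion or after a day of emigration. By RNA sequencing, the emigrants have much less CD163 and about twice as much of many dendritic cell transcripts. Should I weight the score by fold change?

Your two references reached the tube by different routes. Digestion releases both CD14+CD1c− macrophages and CD14+CD1c+ dendritic cells, but essentially only the latter emigrate. If macrophages supplied half the digest's RNA, their absence alone would double dendritic-specific transcripts and lower CD163. Before weighting anything, rebuild both references from sorted CD14+CD1c+ cells, counting dim cells above each preparation's fluorescence-minus-one boundary. Otherwise your score will partly measure cell composition. Reports on this split conflict, so stain your emigrants and the digested leftover dermis. CD14+CD1c− cells should turn up mainly in the leftovers.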